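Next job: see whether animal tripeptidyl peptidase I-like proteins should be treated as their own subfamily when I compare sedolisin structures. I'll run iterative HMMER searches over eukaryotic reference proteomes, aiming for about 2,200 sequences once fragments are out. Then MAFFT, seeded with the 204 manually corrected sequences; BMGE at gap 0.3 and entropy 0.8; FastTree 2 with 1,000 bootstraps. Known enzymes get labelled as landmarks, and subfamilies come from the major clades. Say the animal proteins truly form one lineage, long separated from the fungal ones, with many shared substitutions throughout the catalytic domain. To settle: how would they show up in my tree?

I'll follow one animal TPP1-like sequence through the pipeline and ask whether it still carries its ancestry at the end. First it has to be found. Its catalytic domain is recognisably a sedolisin, so iterative HMMER searches should collect it, and a full-length copy will survive the fragment filter. MAFFT then lines it up against a curated seed, which should keep its core in register even if the propeptide and loops align poorly.

Next it meets BMGE, and I wonder whether its distinguishing residues get cut away. Gappy insertions and highly variable columns will go. But the shared substitutions are spread throughout the catalytic domain, and a column with one residue in animals and another in fungi can still have low entropy. Trimming would have to remove most of those sites to erase the lineage, which is unlikely at these settings.

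Then FastTree places it among about 2,200 others using an approximate search. Could the major clades be products of that shortcut, so that another program would group them differently? That is a fair concern for short branches with little or conflicting evidence. Here, though, the animal proteins sit at the end of a long stem supported by many changes. Breaking up that group would cost a great deal of likelihood, and even the starting distance tree should find it. A more thorough program might rearrange branches within the group or its deep neighbours, but should retain the group itself.

I therefore expect the animal proteins to appear as one distinct, strongly supported clade containing the human TPP1 landmark, separated from the fungal sequences by a clear branch. Support should be near the maximum, whether it comes from full bootstrap replicates or FastTree's default local test with 1,000 resamples. Treating them as their own subfamily for the structural comparison would be justified.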